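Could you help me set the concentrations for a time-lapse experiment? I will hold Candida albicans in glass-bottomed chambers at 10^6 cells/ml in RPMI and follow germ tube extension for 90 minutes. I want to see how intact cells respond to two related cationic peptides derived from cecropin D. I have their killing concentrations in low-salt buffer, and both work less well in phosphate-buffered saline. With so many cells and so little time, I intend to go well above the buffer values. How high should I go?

Do not settle on going higher yet. Within one known pair of cecropin D derivatives, a tryptophan-rich peptide inhibits dilute RPMI cultures by 90% at its buffer killing concentration, while its analogue needs about 30 times its own. Saline weakens both, so your saline results cannot justify an increase. Nor can your short, dense exposure: at 10^6 cells/ml, both permeabilise cells within 90 minutes at the concentrations that inhibit dilute cultures by 90%. You could end up filming leaking cells.

That pattern is known in only one strain, and composition is not an established guide to which peptide keeps its activity. Run a pilot on the microscope as follows.

1. Prepare a separate twofold series of each peptide in the RPMI you will use for imaging. A span of 0.4–100 μM is workable for that pair. Check that yours extends below each buffer value as well as above it.
2. Load the chambers at 10^6 cells/ml, and include one without peptide.
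3. Measure germ tube length at 90 minutes, and plot it against concentration for each peptide, relative to the untreated chamber.
4. Use Sytox Orange to score permeabilised cells at that same time. A stalled germ tube alone cannot tell you whether the membrane is intact.
5. Select a concentration at which extension is reduced but continues, and most cells exclude the dye.
6. If one chamber looks untreated and the next is full of stained cells, test concentrations between them. The useful interval can be less than twofold.
7. If you want to say that the cells survive, plate them and count colonies, since dye exclusion does not prove it.

Repeat the pilot if you change the medium, loading density or length of the recording. Then film each peptide at the dose from its own curve, even if that is less than kills in buffer.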